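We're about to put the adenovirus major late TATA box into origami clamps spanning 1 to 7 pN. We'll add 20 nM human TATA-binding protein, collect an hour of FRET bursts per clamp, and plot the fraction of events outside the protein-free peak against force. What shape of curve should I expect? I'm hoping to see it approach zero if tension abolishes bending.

Your vertical axis collects everything that changes when protein enters a sample containing both a target and its holder. Some of that may depend on the holder, and a reference without protein has no way of showing it.

For this system, expect a band at E = 0.4–0.5 that needs both protein and origami. It is unexplained, and survives dual-channel burst selection. Your curve should therefore fall too gently and level off above zero, even if bending stops. A background share m adds m(1 − f) to the true fraction f, so the tail suffers most and could be mistaken for force-resistant complexes.

To recover the real curve, first record the identical labelled sequence as a linear duplex, with and without 20 nM protein, under matched conditions. Extend the series to zero force by cutting a spring strand. If the band is absent on linear DNA and steady across the clamps, fit it with one fixed area, taken from normalised histograms where the outer peaks are well apart. Leaving it free can swallow real signal. Then plot the bent area divided by the sum of the bent and unbent areas.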